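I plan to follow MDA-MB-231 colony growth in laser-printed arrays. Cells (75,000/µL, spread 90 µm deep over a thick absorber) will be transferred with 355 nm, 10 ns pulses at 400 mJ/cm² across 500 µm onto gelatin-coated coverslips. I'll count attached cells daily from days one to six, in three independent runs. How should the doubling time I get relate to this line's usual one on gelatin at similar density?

The main thing to weigh is whether printing leaves cells alive but carrying enough DNA breaks to slow their growth. Your fluence would matter more if it reached them directly, but a thick absorber takes up nearly all the light, and DNA absorbs very weakly at 355 nm. Heat diffuses only a few tens of nanometres through a polymer in 10 ns, or around a micrometre through metal, so little of your 90 µm layer could be warmed appreciably. Shear and landing can rupture some cells, but these mainly injure membranes, and cells that die or fail to attach simply lower your starting count. Changing the slope over six days would require lasting damage in a sizeable share of the survivors, which is unlikely here.

Local crowding could also flatten the later counts, since printed spots can be dense on a mostly empty coverslip. With room to migrate outwards and a comparison at similar density, that should contribute little difference.

I would expect essentially the line's usual doubling time on gelatin, roughly 25–35 hours depending on your medium and stock. Fit log cell number against time over the exponential stretch, leaving out any initial settling lag or late plateau.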